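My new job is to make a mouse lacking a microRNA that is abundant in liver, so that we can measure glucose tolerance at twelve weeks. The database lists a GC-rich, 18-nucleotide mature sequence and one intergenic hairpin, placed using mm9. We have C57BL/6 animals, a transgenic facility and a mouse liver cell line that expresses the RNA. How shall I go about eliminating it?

Before picking a tool, I should ask what “one hairpin” means. It means one among the sequences assembled at the time. When a tag is short and the catalogue unfinished, the only visible match may be a coincidence, with the producer out of sight. Eighteen bases gives around 0.1 chance matches in a mammalian genome, and skewed composition can raise that.

An assembly as old as mm9 lacks the ribosomal arrays. If they make this RNA, I could spend a year breeding correctly edited mice that still have it, then wrongly declare it irrelevant to glucose handling.

So a short microRNA may have sources beyond its annotated gene. In humans, miR-1275 and miR-4466 match transcribed ribosomal repeats despite their chromosome 6 labels. Even there, labs get mixed results and mature output from the repeats is unproven. For my mouse sequence, this is just a reason to look.

I'll run the mature sequence against a telomere-to-telomere mouse assembly and a whole ribosomal unit, including its intergenic spacer. Any hit is only a candidate. I'll realign raw liver reads without discarding ribosomal or multimapping ones, and look for longer precursors whose flanks distinguish the sites.

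Then I'll delete the annotated hairpin in the cell line and compare mature RNA in sequence-confirmed clones with the parent. If it disappears, I'll commission the same deletion in mice, and measure it again in their livers before calling them nulls.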